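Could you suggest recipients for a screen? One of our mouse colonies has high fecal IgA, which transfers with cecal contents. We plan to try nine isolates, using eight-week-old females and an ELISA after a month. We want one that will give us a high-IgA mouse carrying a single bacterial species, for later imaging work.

You will be testing parts away from their usual surroundings, which can conceal any role that depends on those surroundings. Flatworms short of glial cells offer an example: they avoid light almost normally at rest, and falter clearly only after prolonged shaking under a lamp. Likewise, an isolate that raises IgA among its usual neighbours might do nothing alone.

That would mislead you if you wanted every contributor in the original colony. But your final mouse will carry just one species, so an isolate needing partners would be useless to you anyway.

Use germ-free recipients. Give each separately housed group one isolate, with saline and whole cecal contents as negative and positive controls. Confirm colonization and purity, then choose the isolate that raises IgA most reliably.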